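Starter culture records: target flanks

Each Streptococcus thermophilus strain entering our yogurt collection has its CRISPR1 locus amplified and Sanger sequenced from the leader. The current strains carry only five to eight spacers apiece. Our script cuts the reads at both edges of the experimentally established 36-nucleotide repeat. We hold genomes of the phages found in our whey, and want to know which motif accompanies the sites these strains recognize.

1. Note where the spacer coordinates came from. Software that guesses a repeat from a few copies can stop short and leave the remainder attached to each spacer, spoiling both matches and flanks. Our script is given the complete, known repeat, so the small arrays pose no such problem. Proceed without trimming.
2. Pool the spacers and keep one copy of each, because related strains inherit the same ones.
3. Compare them with both strands of the whey phage genomes. Count mismatches over the whole spacer, since a partial alignment can conceal a poor match.
4. Record ten neighboring bases at both ends of each accepted site, reading in the spacer's direction. Mixing strands would blur the motif.
5. Merge redundant sites and plot base frequencies, so that nearly identical phages do not count as separate evidence. CRISPR1 is a type II system, so look on the 3′ side.
6. Enter the motif with the number of independent spacers behind it. Mark it as predicted until a challenge with intact and altered flanks confirms it.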